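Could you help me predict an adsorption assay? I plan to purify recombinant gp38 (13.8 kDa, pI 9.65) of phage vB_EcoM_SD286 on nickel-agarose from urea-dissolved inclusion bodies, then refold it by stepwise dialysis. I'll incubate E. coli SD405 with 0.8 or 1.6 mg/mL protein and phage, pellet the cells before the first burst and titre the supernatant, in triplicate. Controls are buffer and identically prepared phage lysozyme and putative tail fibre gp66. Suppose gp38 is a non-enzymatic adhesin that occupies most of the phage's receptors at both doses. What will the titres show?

I start with what the titre measures: infectious phage that stay in the supernatant. Anything that slows attachment raises it, while anything that inactivates or pellets virions lowers it. If gp38 blocked nothing, I would expect it to match buffer, with most phage going down with the cells.

Could the preparation raise the titre by lysing the cells? It is cationic and concentrated, roughly 60 to 120 µM, so some membrane disturbance is conceivable. But it would have to destroy much of the adsorbing surface within minutes, and dead cells and envelope fragments generally still bind phage. A non-enzymatic adhesin has no obvious way to do that, a high pI alone does not make a protein lytic, and dialysis should leave little urea. The identically prepared proteins would expose a harmful buffer residue, and even lysozyme normally has poor access through an intact outer membrane. I consider lysis unlikely to explain a substantial rise.

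Could real blocking be hidden? Cells often carry surplus receptors, so adsorption can fall less than occupancy would suggest, especially if a long incubation lets phage find the remaining sites. That would shrink the difference, but in a short assay with most sites covered I would still expect to see one. As a rough illustration, if buffer leaves 10% of the phage free, halving the adsorption rate leaves about 32%, and cutting it fivefold leaves about 63%.

So I expect clearly higher supernatant titres with gp38 than with buffer, moving towards the input titre without exceeding it. The 1.6 mg/mL dose should give a similar or somewhat higher titre than 0.8 mg/mL, since both already occupy most receptors. Lysozyme should sit near buffer, as should gp66 unless it also binds a receptor the phage needs. The rise with gp38 would reflect competition for receptors.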